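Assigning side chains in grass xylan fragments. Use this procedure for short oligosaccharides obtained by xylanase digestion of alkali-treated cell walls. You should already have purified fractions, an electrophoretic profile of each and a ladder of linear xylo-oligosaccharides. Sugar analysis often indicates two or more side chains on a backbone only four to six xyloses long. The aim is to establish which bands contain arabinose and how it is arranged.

With several side chains on so short a backbone, some may well occupy consecutive xyloses. An arabinose flanked by a xylose bearing arabinose or glucuronic acid can survive prolonged treatment with excess GH62, although GH51 still releases it. Matching enzymes to linkages alone therefore overpredicts cleavage.

1. Test your enzyme stocks on known isolated and adjacent substitutions. Experience elsewhere is mixed, and the behaviour is not established for whole enzyme families.

2. For each proposed side chain, record its linkage, any capping sugar and what both neighbouring xyloses carry. Predict GH62 cleavage for isolated, uncapped arabinose. Predict an unmoved band where all the arabinose is crowded, unless step 1 showed that your enzyme tolerates this.

3. Set up separate GH62, GH51 and enzyme-free aliquots. This is the essential step, since GH62 alone can miss clusters and a mixture hides which enzyme acted. Also digest a substrate with isolated arabinose, so that inactivity is not mistaken for resistance.

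4. Score shifts against the enzyme-free lane, because branched fragments do not migrate by sugar count. Cleavage by both enzymes suggests isolated arabinose. Cleavage by GH51 only suggests a decorated neighbour.

5. If neither enzyme acts, apply a GH3 xylosidase known to remove xylose caps, then retest. Arabinose may be capped or absent. A negative result remains ambiguous, as crowding might also hinder GH3.

6. Complete the debranching and check that the product runs with the expected linear standard, which supports the backbone assignment. For acidic fragments, use GH51 before GH115 glucuronidase, since adjacent arabinose can protect the acid too.

7. Establish positions and linkages by tandem mass spectrometry or NMR, because resistance proves neither.

Treat these readings as qualitative. Do not extend them to intact polymers, doubly substituted xyloses, or acetylated or feruloylated material without separate validation.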